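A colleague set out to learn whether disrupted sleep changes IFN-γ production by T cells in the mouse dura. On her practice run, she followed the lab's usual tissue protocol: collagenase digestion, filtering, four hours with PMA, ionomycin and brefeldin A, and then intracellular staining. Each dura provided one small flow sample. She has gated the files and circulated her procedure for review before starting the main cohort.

I would move the digestion to after the stimulation. Dural cells reportedly survive much better when stimulated within the tissue, and losing scarce cells makes IFN-γ percentages noisier and possibly biased.

Incubate each undigested dura for four hours at 37°C in RPMI with 10% serum, HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Follow with 30 minutes in collagenase D and DNase I, then filter and stain. The survival gain has not been quantified, so first try both orders on a few matched duras, recording viability, live CD4+ counts and cytokine signal.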